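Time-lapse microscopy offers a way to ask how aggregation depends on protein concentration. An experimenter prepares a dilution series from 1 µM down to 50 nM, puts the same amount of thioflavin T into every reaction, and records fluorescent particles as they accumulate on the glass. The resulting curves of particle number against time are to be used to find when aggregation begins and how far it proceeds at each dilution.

A hasty analysis would credit every low count to the protein's own stability, and could therefore underestimate aggregation. The dye may be holding the reaction back.

To see why, consider the ratio R = [ThT]/[protein]. With 10 µM dye, R climbs from 10 to 200 along this series. If dye binds assembling species, plenty is available to affect them. That mechanism is only plausible, but 10 µM can indeed suppress aggregation of dilute full-length p53. Detection, meanwhile, requires no excess: 1 µM reveals p53 particles even at R = 1, without significant perturbation. The procedure follows from these facts.

1. Because extra dye carries a risk, begin with 1 µM throughout the series, using a stock quantified by absorbance after filtration.

2. Because R is greatest in dilute samples, test the lowest protein concentration that measurably aggregates. Grow it with 0, 0.5, 1, 5 and 10 µM ThT. Guidance from p53 alone cannot guarantee a safe level elsewhere.

3. Because better staining can offset poorer growth, equalize the dye before endpoint imaging. Select the least dye that permits live detection while leaving counts, areas and intensities like those of the zero-dye control.

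4. Because averaging reduces noise without more dye, combine about 50 exposures of 50 ms. Bandpass filter to find particles, and calculate each one's intensity as Σ(I − B)/B, for pixel intensities I and background B.

5. Because aggregates stick during transfer, follow fixed fields in roughly 30 µL droplets that touch no walls, inside a sealed, humidified glass-bottomed chamber.

6. Because dilution slows assembly, run a pilot for up to 72 hours, allowing at least a day at 50 nM.

7. Because fluorescence is not itself mass, measure soluble protein and subtract it from the starting concentration. Treat particles below the solubility limit separately, as they may be soluble oligomers.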